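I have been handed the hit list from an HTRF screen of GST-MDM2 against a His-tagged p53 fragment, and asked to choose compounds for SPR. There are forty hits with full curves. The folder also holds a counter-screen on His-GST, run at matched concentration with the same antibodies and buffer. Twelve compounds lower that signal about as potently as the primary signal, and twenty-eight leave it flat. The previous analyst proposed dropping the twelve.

Could dropping them mean rejecting compounds for binding MDM2? That risk arises when the counter-screen uses the target itself carrying both tags, because a real ligand can then lower the control signal. Here the protein is just His-GST, which contains neither partner nor a close relative. Binding to MDM2 cannot explain inhibition in those wells, and the comparable potency points to interference with the tags or detection. I will drop the twelve as proposed and send the other twenty-eight for SPR against MDM2 without GST.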